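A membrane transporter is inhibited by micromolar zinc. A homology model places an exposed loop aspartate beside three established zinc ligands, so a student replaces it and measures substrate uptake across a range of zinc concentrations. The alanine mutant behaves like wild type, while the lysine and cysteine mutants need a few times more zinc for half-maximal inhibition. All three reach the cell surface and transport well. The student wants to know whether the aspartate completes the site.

**1. How can this pattern arise?**

A modelled loop can put the wrong residue beside zinc. Removing that side chain does nothing, yet lysine can act electrostatically from a distance and cysteine can create a new contact. Both can therefore shift the IC50, which is not a binding constant, at a position that normally never touches the metal.

**2. What can the student conclude?**

The alanine result deserves the most weight. The side chain is unnecessary for inhibition, and its predicted contact is in doubt. The other two mutants do not rescue the assignment. Contact remains possible, however, because some sites still bind zinc after losing a ligand.

**3. What should happen before a ligand is named?**

The student should inspect models of several conformations, list other nearby candidates and mutate each to alanine. Well-expressed, active mutants should be titrated from submicromolar to millimolar zinc beside wild type and a mutant lacking an essential ligand. Findings on this pattern differ among laboratories, so the student should also seek a zinc-bound structure and measure each candidate's distance to the metal.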